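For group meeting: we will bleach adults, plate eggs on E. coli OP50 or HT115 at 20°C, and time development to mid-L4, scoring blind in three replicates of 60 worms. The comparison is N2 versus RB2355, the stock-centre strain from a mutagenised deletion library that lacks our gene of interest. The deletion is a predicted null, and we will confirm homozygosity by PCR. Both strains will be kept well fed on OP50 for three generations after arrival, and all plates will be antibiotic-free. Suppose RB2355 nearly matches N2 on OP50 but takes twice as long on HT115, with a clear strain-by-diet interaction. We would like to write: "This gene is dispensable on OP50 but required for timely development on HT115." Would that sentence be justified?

I'll take the interaction as real and work out what could produce it. Bleaching might harm one strain more, but that should show on both foods, and RB2355 nearly matches N2 on OP50. Three well-fed generations make lingering effects of starvation in transit an unlikely source of a twofold delay. There are no antibiotics to confound the HT115 plates, and blind, replicated staging won't mistake two days for four. So I believe this strain develops slowly on HT115.

The sentence, though, is about a gene. PCR establishes that the deletion is homozygous, but what else came with it? RB2355 comes from a mutagenised library, and no outcrossing is described. Such strains can carry hundreds of other variants, some of which alter proteins. Three generations of selfing won't remove any that are already homozygous, and N2 doesn't share them.

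Could I argue that background damage would slow the worms on both diets? Only if it caused general sickness. OP50 and HT115 differ in nutrient content and metabolism, so a second mutation affecting nutrient use, feeding or bacterial sensing could be silent on one and costly on the other. That predicts exactly the same interaction. The size of the delay doesn't help, since one stray mutation can have a large effect, and more replicates would just retest the same genome. The deletion may well be responsible, but I can't tell from this comparison.

The OP50 half is safer, provided the allele really is null and "dispensable" refers only to developmental timing. It is "required" that needs more evidence. Outcrossing would help, although tightly linked variants could travel with the deletion. An independent null made in N2 would avoid that problem, because it would share the loss of the gene without sharing the mutagenised background.

So I don't think the sentence is justified yet. For group meeting I'd write, "RB2355, which carries a deletion in this gene, develops nearly normally on OP50 but takes twice as long as N2 to reach mid-L4 on HT115." I'd attribute that to the gene once an independent CRISPR null in N2 reproduces the pattern on the two diets.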